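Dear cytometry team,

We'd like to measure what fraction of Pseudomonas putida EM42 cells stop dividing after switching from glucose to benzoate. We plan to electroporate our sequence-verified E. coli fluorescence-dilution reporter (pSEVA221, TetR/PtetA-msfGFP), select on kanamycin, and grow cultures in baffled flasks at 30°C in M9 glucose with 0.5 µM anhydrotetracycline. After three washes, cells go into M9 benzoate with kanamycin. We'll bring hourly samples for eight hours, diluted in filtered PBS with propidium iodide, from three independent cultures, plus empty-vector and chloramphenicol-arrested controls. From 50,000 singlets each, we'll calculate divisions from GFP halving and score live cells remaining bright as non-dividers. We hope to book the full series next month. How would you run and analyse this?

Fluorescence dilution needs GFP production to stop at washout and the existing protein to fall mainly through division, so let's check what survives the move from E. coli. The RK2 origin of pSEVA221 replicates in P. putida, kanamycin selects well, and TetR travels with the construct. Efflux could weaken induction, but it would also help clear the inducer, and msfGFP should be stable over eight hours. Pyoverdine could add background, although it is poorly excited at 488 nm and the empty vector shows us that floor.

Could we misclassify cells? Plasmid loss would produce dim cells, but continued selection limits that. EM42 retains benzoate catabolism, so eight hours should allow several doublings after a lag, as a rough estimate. The opposite error is a dividing cell that stays bright. Gating handles clumps and dead cells, but what shows that live cells have stopped making GFP? Carrying tetR does not mean that EM42 makes enough repressor, since expression signals can behave differently in a new host. If the promoter stays on without inducer, washing achieves nothing, and we could score an actively growing culture as almost entirely non-dividing. Neither empty-vector nor arrested cells test this. Labs get mixed results with Tet designs in P. putida, so we have to check our exact cassette and backbone.

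We should hold the booking for one pilot. We'll compare never-induced reporter cells with cells given 0.5 µM anhydrotetracycline at zero, one and two hours, in both EM42 and E. coli, subtracting empty-vector medians. Then we'll wash the induced cells and follow GFP alongside cell counts. Overlapping bright peaks and an induction ratio near one would mean the cassette is effectively always on and we need another regulator. We book the eight-hour series only if uninduced EM42 is dim and GFP halves with each doubling after washout.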